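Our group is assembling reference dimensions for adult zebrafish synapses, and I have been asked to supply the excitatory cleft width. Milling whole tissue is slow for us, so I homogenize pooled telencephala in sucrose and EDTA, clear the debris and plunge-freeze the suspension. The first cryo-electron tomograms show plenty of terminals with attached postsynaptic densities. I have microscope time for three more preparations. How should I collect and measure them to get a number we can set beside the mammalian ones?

The most important step is to sort contacts by what remains of the postsynaptic cell. In rat material, a terminal carrying an open membrane patch, called a synaptosome, can have a cleft of about 40 nm where an intact synapse has about 31. A terminal joined to a sealed compartment, called a synaptoneurosome, stays close to intact. An overall average could thus give you a false species difference.

1. Allow for broader and more scattered widths in the open class. The evidence comes from one laboratory's rat work, so treat it as a prediction to test in fish. It may not hold after purification and return to saline.
2. Spin each homogenate at 800 g for 10 minutes and freeze the supernatant. It should contain both classes, matched for age, buffer and handling. Image thicker objects too, or you may miss sealed ones.
3. Before taking any distance, page through the volume and score the postsynaptic membrane as sealed, open or uncertain. Normal vesicles and a crisp density cannot vouch for the spacing.
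4. Measure at right angles to the membranes with fixed landmarks. Center-to-center distances exceed surface gaps by about 4–5 nm, so check which convention your mammalian sources use.
5. Give a count, mean and SD for each class. With rat-like spacing, pooling would yield about 32 + 8f nm, where f is the open fraction, and your reference would partly reflect how you homogenized.
6. Subtract the sealed mean from the open mean in each preparation, and see whether the difference recurs.
7. Spend your limited milling time on some intact telencephalon. If it agrees with the sealed class, publish that width. If both isolated classes disagree with it, look into the buffer, the region sampled and the measurement settings.

Keep the open contacts for receptor averaging, where their thinness helps.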